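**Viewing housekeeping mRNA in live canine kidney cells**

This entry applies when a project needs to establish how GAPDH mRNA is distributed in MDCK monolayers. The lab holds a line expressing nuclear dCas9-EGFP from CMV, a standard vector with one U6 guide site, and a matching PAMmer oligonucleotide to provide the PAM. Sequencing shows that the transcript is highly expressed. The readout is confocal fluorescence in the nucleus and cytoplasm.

A quick run with the standard vector could wrongly suggest that the transcript stays nuclear. When guide is scarce, unloaded dCas9 gathers in nucleoli regardless of where the mRNA goes.

1. Above all, put three to six cassettes on one plasmid to raise guide supply. Each needs its own U6 promoter, the same spacer, a scaffold and a terminator. Include mCherry to identify transfected cells.
2. Gibson-assemble with unique linkers, use recombination-deficient bacteria and recount the cassettes, because repeats can be lost.
3. Prefer Tet-On dCas9, since surplus protein creates cytoplasmic haze. Try 1 µg/mL doxycycline 12 hours before transfection, then titrate until only nuclei show without guide.
4. Include the PAMmer, because guide alone gives partial relocation. Image about 24 hours later.
5. Divide background-subtracted mean cytoplasmic intensity by its nuclear counterpart in about 100 red cells per condition. Compare one, three and six copies with copy-matched non-targeting controls, because the supporting evidence is mostly from U2OS cells.
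6. Verify smFISH overlap and unchanged GAPDH RNA and protein, since relocation proves neither specificity nor harmlessness.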